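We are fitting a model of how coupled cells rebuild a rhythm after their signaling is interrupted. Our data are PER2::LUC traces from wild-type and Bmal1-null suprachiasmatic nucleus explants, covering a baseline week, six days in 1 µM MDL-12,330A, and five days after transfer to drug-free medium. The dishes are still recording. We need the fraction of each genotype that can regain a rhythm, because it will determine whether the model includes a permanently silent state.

These mutants have had only one medium change since a long exposure to a cAMP pathway inhibitor. Consider what that does to your fraction.

Wild-type cells have their own clocks, whereas mutant rhythms depend on coupling, so recovery in one genotype does not establish it in the other. Wild-type explants resume immediately, but most mutants wait for a second change. Leftover drug or a need for another fresh-medium stimulus might explain this.

Of N mutants, let A restart after the first change and B only after the second. Observed recovery is (A + B)/N. Your present data give A/N, omitting what is probably the larger term, so the model could acquire a permanent silent state that the tissue lacks.

To measure B, move every insert, controls included, into 1.2 mL of warm, drug-free medium with 0.1 mM luciferin. Seal and record at 36 °C for at least another week. Count repeated, detrended peaks with spacing comparable to that explant's baseline. The evidence for this behavior is limited, so report both fractions before fitting.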